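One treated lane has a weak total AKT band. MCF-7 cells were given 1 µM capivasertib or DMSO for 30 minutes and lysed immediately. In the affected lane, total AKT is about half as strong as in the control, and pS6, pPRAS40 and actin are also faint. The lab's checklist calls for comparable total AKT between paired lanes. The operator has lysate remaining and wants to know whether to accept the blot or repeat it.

Repeat the blot with equal loading, and keep the checklist's expectation of comparable total AKT. ATP-competitive inhibitors can lower AKT protein during sustained exposure, such as 24 hours of capivasertib at 25–50 µM, and acceptance rules for those experiments must allow for the loss without requiring it. These cells had 1 µM for half an hour, which gives no reason to expect appreciable depletion. The faint actin also points to an ordinary technical fault.

1. Inspect a total protein stain of the membrane. A uniformly pale lane suggests underloading, a blank patch suggests poor transfer, and smearing toward low molecular weights suggests degradation.

2. Measure the protein concentration of both lysates again. If the treated lysate is degraded, or cells were lost during washing, treat fresh, healthy cultures and lyse them on ice with protease and phosphatase inhibitors.

3. Load equal protein amounts and image within the linear range. Confirm even loading with actin or the stain. Total AKT should now match within the lab's normal variation.

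4. Calculate (band/actin with drug) / (band/actin with DMSO) for each target. Once total AKT is shown to be steady, the customary pAKT/total AKT ratio can be read as usual. A rise is typical with capivasertib and does not mean the drug failed.

5. Accept the treatment if downstream phosphorylation is reduced by the lab's established margin. Give pPRAS40 the most weight at this early time, because PRAS40 is a direct AKT substrate and pS6 can respond more slowly.

Do not count the faint phosphoprotein bands on the original membrane as evidence of inhibition, since a shortage of protein would weaken them too. If total AKT remains low on an evenly loaded repeat, check transfer and antibody coverage in that region, and test a fresh preparation before attributing the difference to the drug.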